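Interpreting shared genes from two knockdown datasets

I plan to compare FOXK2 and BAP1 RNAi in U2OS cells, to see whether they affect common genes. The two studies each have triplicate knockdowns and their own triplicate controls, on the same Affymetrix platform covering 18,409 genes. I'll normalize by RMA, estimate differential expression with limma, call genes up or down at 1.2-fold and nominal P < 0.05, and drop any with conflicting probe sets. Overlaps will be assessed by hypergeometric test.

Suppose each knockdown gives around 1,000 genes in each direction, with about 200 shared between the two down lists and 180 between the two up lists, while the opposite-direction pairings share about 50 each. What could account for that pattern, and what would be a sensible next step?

Let's work out what unrelated knockdowns would give. Two lists of 1,000 among 18,409 genes should share about 54. Our opposite-direction overlaps sit there, while the matching directions are enriched about 3.7-fold and 3.3-fold.

Could the lenient cut-off create this? It admits noise, but independent noise fills all four pairings alike, and separate controls prevent a shared baseline error. Restricting the background to expressed genes would raise the chance expectation, but it would have to fall to roughly 5,000 genes to explain 200, and the opposite pairings would then tend to rise too. The threshold affects the counts, but is unlikely to explain their directionality.

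The arrays measure transcript abundance, however, so they cannot distinguish direct regulation from a shared downstream response, such as slower proliferation. That could contribute appreciably, and it limits our claim about mechanism, though the genes would still be affected in common.

We can conclude that the knockdowns shift a common set of genes in the same direction, plausibly because FOXK2 recruits the BAP1 deubiquitinase complex to chromatin. Next, we should test whether the shared genes are enriched for nearby FOXK2 binding, confirm several with independent siRNAs and RT-qPCR, and use ChIP to see whether BAP1 occupancy there falls after FOXK2 depletion.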